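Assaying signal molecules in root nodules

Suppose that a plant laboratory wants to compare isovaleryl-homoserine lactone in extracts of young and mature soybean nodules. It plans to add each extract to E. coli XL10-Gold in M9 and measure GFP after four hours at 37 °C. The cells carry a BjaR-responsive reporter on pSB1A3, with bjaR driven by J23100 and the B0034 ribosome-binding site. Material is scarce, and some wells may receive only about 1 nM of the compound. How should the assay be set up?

The fluorescence in each well has several sources. Cells glow a little by themselves, the reporter promoter may have some activity of its own, and BjaR drives transcription both with its inducer and, to a degree, without it. When BjaR is abundant, this last contribution is large, and saturating inducer lifts the signal only three- to fourfold.

A strong ribosome-binding site seems the safe way to secure full induction, yet in this strain and construct, making less BjaR both darkens the blank and brightens the induced cells. The reason for the extra brightness is unsettled. Resources may be released for GFP synthesis, or surplus BjaR may hinder transcription. Prepare the assay as follows.

1. Put B0033 in place of B0034 ahead of bjaR, retaining the ATG start and the reporter's own translation signals. This is the change that matters most. Background falls about tenfold and induced output climbs about fourfold, with induction on the order of a hundredfold. The price is a roughly fourfold rise in EC50, the concentration giving half the maximal response.

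2. Introduce S107R into BjaR. It brings the EC50 down about sixfold, to under 1 nM, and preserves the other gains. An ACG start behind B0034 would suppress background further, but its twentyfold increase in EC50 makes it unsuitable for scarce material.

3. Measure fluorescence and optical density with no inducer, 1 nM inducer and a saturating dose. Include the starting construct, an activator knockout and cells without a reporter.

4. Subtract medium blanks, divide fluorescence by optical density, and subtract the corresponding value for reporter-free cells. Signal remaining in the knockout is independent of BjaR and calls for work elsewhere, such as the reporter promoter.

5. Prepare standards in a matching extract background. With the 1 nM standard clear of the blank, read both sets of nodules against that curve using the B0033 S107R sensor.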